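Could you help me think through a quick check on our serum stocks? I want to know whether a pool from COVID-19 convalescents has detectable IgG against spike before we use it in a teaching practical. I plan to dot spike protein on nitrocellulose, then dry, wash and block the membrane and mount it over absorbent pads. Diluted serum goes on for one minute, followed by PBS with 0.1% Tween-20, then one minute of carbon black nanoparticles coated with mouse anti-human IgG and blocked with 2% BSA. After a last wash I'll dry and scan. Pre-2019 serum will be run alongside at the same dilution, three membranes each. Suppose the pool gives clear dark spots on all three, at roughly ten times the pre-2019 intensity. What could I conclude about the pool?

In a flow-through dot assay, the pads pull serum through the membrane, bringing antibodies so close to the immobilized spike that a minute is enough for useful binding. The wash removes most unbound serum protein, and the anti-human IgG on the carbon particles then binds whatever IgG remains. The darkness of a spot therefore reflects how much IgG was retained there, until the signal begins to saturate.

Carbon black adsorbs proteins readily, so it is fair to ask whether the particles could darken a spot without their antibody recognizing anything. To explain your result, though, that sticking would have to be about ten times stronger with the convalescent pool. Both sets of membranes carry the same spike and receive the same particles, so direct sticking to spike would darken both. Both also see human serum at the same dilution, so general sticking to serum proteins should be similar too. The particles' surfaces are already occupied by antibody and BSA, and the Tween wash removes loosely held protein. Whatever stickiness remains is included in your faint pre-2019 signal, along with any cross-reactive antibody from seasonal coronaviruses, and it is not a credible explanation for so large a difference.

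You could conclude that the pool contains readily detectable IgG against spike and is suitable as the positive sample for your practical. Agreement across three membranes shows that the result is repeatable in this format. The tenfold figure describes spot intensity at that dilution, so it should not be quoted as a titre or a tenfold difference in antibody concentration. Use the same dilution, spike loading and timings in class, with the pre-2019 serum as the negative, and the students should see a clear contrast.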